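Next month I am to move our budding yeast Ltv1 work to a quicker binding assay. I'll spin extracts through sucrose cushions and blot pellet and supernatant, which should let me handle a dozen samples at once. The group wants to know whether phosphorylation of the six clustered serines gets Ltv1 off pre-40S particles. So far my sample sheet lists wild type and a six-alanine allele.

My sample sheet needs more alleles before it needs more replicates. Ltv1 with all six serines replaced comes off particles normally, whereas S336A/S339A/S342A is retained. That difference arises in the cells, so swapping gradients for cushions won't remove it. With only my two present strains, I'd expect similar pellets and could wrongly dismiss phosphorylation.

Perhaps the extra alanines loosen binding, or perhaps they let phosphorylation elsewhere do the job. I don't have to settle that, since partial mutants expose the defect either way.

I'll build the triple and two other subsets together, because the choice of serines matters. I also want the deletion as a reference and a glutamate version of the worst subset as a rough phosphomimetic. For each Ltv1 protein, I'll divide pellet signal by pellet plus supernatant, loading equal proportions. Growth after 3 days at 23 °C and a 20S blot will connect retention to function.

The first spin will hold wild type, the deletion, the full mutant and all three partial mutants, and I'll answer the group from that comparison.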